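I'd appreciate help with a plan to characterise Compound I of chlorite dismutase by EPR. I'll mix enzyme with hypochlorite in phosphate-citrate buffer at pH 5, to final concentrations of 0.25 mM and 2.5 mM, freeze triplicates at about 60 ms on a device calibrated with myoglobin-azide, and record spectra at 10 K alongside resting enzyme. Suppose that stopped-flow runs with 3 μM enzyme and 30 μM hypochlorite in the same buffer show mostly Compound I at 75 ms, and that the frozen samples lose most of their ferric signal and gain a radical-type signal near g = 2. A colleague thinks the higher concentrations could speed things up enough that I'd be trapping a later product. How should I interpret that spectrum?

Treat it as an oxidised, radical-containing state that you can't yet assign to Compound I. Your colleague's concern is well founded.

Although the tenfold excess is the same, both concentrations are about 83 times higher. Any bimolecular step can therefore run about 83 times faster, making 60 ms in the freeze-quench roughly equivalent to 5 s in the stopped-flow for those steps. Compound I will form much earlier and then sit in around 2 mM leftover hypochlorite, mostly HOCl at pH 5, which can attack the protein and heme. Purely intramolecular decay wouldn't accelerate, but your 75 ms observation doesn't exclude these further reactions. The myoglobin-azide calibration only establishes the timing.

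The spectral changes don't settle it either. Ferric signal would be lost with Compound I, an EPR-silent ferryl species or heme destruction, and a tyrosyl or tryptophanyl radical also appears near g = 2. A porphyrin radical coupled to ferryl iron usually gives a broad, fast-relaxing signal that fades on warming. An isolated protein radical is narrow, saturates easily and persists at 77 K.

Check the temperature and power dependence, and quantify spins per heme. Extend the stopped-flow runs to at least 5 s and, better, repeat them near the EPR concentrations with a short path length. Then freeze a time series from your shortest quench time, using less hypochlorite, and see whether the signal tracks the optical Compound I.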